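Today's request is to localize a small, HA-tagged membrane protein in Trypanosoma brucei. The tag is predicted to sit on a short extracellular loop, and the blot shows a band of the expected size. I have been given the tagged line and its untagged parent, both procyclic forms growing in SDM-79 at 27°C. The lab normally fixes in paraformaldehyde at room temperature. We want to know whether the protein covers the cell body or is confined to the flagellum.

An epitope this close to a trypanosome membrane makes me consider fixation temperature. In bloodstream forms, warm formaldehyde can leave proteins beneath the variant surface glycoprotein unstainable, apparently by cross-linking that coat into a layer that survives Triton. Those cells need chilling and washing before fixation at 0°C. Mine are procyclic, however, and carry procyclins in place of that coat. The cause is absent, so I will follow the normal lab method.

1. I will harvest both lines in log phase, pellet them gently and wash in PBS to remove serum.
2. I will resuspend in PBS and add one volume of 6% paraformaldehyde, making 3%, for 10 minutes at room temperature.
3. After two PBS washes, I will let the cells adhere to poly-lysine coverslips.
4. Half the coverslips will get 0.1% Triton X-100 for five minutes and a rinse. The rest will get no detergent.
5. All will be blocked for an hour in 5% BSA with 0.1 M methylamine to quench leftover aldehyde.
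6. I will apply anti-HA, wash, apply fluorescent secondary antibody, wash again and mount with DAPI. Spare coverslips from each treatment will get anti-tubulin.
7. I will use one exposure for tagged and parental cells, and take phase-contrast images to trace the flagellum.

The parent will show me how much signal is background. Tubulin should stain after detergent, and if it also stains without detergent, I will know the membranes have become leaky. HA signal on intact cells would fit the predicted outward-facing loop, although I would want non-penetrating labelling before claiming surface exposure. Signal only after Triton would point to an internal tag.

If the tagged line looks no different from its parent, I will check antibody dilution and expression level first. Otherwise, overlaying fluorescence on the phase images should answer the question about body and flagellum.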